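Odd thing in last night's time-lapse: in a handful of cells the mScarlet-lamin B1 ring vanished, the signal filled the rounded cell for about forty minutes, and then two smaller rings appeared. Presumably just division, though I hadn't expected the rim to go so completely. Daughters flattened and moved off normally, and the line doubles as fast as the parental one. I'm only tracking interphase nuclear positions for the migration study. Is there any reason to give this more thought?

No, that is normal mitosis. The lamina is phosphorylated and disassembles as the nuclear envelope breaks down, and lamin B1 disperses with the membranes into the ER, so the rim really does vanish. It then reassembles around each daughter nucleus. Forty minutes is an ordinary duration, and the healthy daughters and unchanged doubling time give no reason to suspect the tag.

For the migration analysis, just end each track when the cell starts rounding and begin new ones once the daughters have flattened, using the same rule in every condition. Check that gap closing in your tracker does not link a mother to one daughter, since that jump would inflate the speed. Otherwise, carry on as planned.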